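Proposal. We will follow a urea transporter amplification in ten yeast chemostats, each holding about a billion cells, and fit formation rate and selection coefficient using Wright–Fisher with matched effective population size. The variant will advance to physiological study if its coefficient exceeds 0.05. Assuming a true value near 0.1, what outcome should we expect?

Review. Drift is the obvious worry, but it is negligible against such an advantage among a billion cells. More relevant is that the model's structure is prescribed, so its errors can migrate into fitted quantities. Population expansions get misdated this way when a one-expansion model is imposed on DNA recording two.

To do harm, though, the error must reach the quantity being used. In strongly selected chemostat populations it goes into the formation rate, which comes out three- to fivefold high, while the selection coefficient is recovered. Your decision rests entirely on the coefficient.

Expect estimates near 0.1, comfortably above your threshold. Fit each of the ten vessels with Wright–Fisher as proposed, and use those coefficients directly to decide whether the variant advances.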